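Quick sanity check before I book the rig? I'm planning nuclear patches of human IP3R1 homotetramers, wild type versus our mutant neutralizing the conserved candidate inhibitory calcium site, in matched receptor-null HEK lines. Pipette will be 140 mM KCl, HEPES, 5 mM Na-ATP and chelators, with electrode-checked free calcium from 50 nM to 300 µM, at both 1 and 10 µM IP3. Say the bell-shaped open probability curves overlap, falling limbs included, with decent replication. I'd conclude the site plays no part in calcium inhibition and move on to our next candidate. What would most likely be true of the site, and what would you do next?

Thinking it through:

What would overlapping curves establish? They would show that calcium can still inhibit the mutant in this pipette solution. To say the site plays no part, I need conditions that would reveal a partial contribution.

Could native subunits hide one? Not in receptor-null cells. Could free calcium be wrong? ATP binds calcium, but your electrode checks cover that. Could IP3 mask a difference? High IP3 weakens calcium inhibition, and both doses may be near saturation. Still, you have at least varied it tenfold.

Does the channel change its own surroundings? It can, if luminal calcium flows through the pore and reaches cytosolic sites. With potassium carrying the current and a typical low-calcium bath, I expect little of that. But an intact cell does expose the receptor to its own brief calcium bursts. A site that sets how fast inhibition develops could matter there while barely changing steady open probability.

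What has never been varied? ATP is 5 mM throughout, with no magnesium listed. ATP is an allosteric regulator of IP3R1 that promotes opening and changes its calcium sensitivity. In cells most ATP is bound to magnesium, so your free ATP is far above normal. With abundant IP3 too, the channel is pushed hard toward opening. A modest inhibitory input could be overridden. Another calcium-dependent mechanism could then produce the same falling limb in both lines.

So what is most likely true? I am fairly sure the site would not be the sole inhibitory sensor. My best guess, held less firmly, is that it tunes inhibition and that high ATP hides its contribution. I would not move on yet. Repeat the paired curves at subsaturating ATP, around 0.1 mM, with 1 µM IP3 and free calcium measured again. If the falling limbs still overlap, give the next candidate priority.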